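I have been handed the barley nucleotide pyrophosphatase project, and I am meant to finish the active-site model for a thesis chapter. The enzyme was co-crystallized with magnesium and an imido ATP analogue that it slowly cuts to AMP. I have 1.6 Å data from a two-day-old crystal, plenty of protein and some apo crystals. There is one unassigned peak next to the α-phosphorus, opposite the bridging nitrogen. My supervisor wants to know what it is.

The peak could mean a pentacovalent species, or just substrate mixed with AMP. Testing the mixture needs product coordinates, and my first impulse is an AMP soak. But in-line attack inverts the phosphorus and leaves the new oxygen on the attack axis. Product made in the crystal can stay that way even with no ordered magnesium or leaving group, while added AMP may settle into a relaxed pose. That pose would leave my peak unexplained and tempt me to claim an intermediate. So what I most need is these same co-crystals, fully reacted.

1. I will repeat the original crystallization exactly and let the drops age. I must not top up the analogue, because an excess can keep substrate in the site.
2. I will get a first-order rate constant k from drop assays or phosphorus-31 NMR. Reaching 95% conversion takes about 3/k. The lattice may change the rate, so I will harvest at several ages.
3. I need independent proof of completion, or my argument is circular. Omit maps must lose the β- and γ-phosphates and keep a clear monophosphate. I will check phosphorus anomalous differences if they are measurable.
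4. Starting from a ligand-free model, I will build the phosphate into omit density, ignoring published poses, and confirm it in several crystals.
5. I will also soak AMP into apo crystals, overlay both references on the two-day structure, and see which puts an oxygen in my peak.
6. I will refine substrate at q and aged product at 1 − q, both tetrahedral. The leaving group gives me q, provided it departs after cleavage.

A pentacovalent model might fit equally well, and averaged opposite tetrahedra can look flat. So I will also look for a leaving group weaker than the α-phosphate, inflated leaving-group B-factors at full occupancy, and a fading attacking water.

This approach rests on one dUTPase, where the relaxation was only inferred. My AMP might relax or escape before collection. If both preparations agree, either will do.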